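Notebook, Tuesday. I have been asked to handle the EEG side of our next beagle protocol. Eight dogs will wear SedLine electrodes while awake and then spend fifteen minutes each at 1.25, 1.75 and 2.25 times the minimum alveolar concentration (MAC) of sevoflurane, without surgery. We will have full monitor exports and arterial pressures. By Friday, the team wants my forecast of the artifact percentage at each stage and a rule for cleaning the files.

My first instinct is that stiller dogs give less artifact. But this monitor sometimes flags heavily suppressed EEG in a dog that never moves. Perhaps background noise takes over as cortical activity fades, although that is untested.

So I need to forecast movement and suppression separately. Awake, I expect moderate artifact. At 1.25 MAC, with continuous EEG, I expect almost none. The middle stage is uncertain. At 2.25 MAC, I should allow for a third to a half being flagged, well above awake. I can't promise that, because under isoflurane and propofol, artifact at peak suppression tends to sit below awake values, and the reason is unknown. A low reading won't tell me a dog is unsuppressed.

These expectations rest on little evidence. I'll ask for pilot recordings to see where heavy suppression starts and whether it gets flagged, exporting raw EEG, artifact, suppression ratio and muscle activity together.

Dogs may differ by tens of percentage points, so I'll summarize each dog at each stage before averaging. I'll also plot artifact against suppression and muscle activity within dogs, without converting one index into another.

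The cleaning rule matters most, since an artifact cutoff could erase our deepest periods. I'll open the flagged stretches instead. If one is nearly flat, with little muscle activity and acceptable impedance, I'll keep it as likely suppression and check dose and pressure. High muscle activity points to movement, and poor impedance points to an electrode.

To test my reading, I'll see whether artifact drops as continuous EEG returns with nobody touching the electrodes. I'll also score the raw trace myself, as 100 × suppressed time / total time, and compare that with the monitor's ratio.

My report will show data lost per stage and results with and without exclusion. I must record dose order too, since elapsed time and hypotension can be confounded with depth.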